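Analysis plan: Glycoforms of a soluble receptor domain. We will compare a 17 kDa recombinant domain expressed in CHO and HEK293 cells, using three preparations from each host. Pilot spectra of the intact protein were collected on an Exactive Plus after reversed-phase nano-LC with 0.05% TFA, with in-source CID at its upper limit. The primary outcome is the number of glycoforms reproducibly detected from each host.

The pilot relies solely on in-source CID to shed TFA, which can leave adducts untouched and distort glycoform counts. We will therefore acquire with All Ion Fragmentation at 10 eV, as the collision cell can detach the great majority. Provided separation remains adequate, 0.05% difluoroacetic acid will wholly replace TFA to suppress the remainder; partial replacement would preserve the problem. Because the supporting evidence is limited, triplicate injections with and without cell activation will first establish whether satellites at +113.993 Da shrink without greater sialic acid loss (291.095 Da).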